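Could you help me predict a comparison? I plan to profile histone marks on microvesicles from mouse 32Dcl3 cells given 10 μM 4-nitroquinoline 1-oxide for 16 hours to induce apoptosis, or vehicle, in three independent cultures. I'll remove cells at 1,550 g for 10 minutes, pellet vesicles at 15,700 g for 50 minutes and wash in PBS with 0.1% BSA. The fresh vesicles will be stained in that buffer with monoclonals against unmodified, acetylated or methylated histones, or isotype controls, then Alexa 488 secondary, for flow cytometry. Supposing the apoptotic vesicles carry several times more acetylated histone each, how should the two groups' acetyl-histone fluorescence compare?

The apoptotic vesicles should be clearly brighter for acetylated histone, probably by a few-fold after subtracting the isotype background. Expect their distribution to shift to the right in each of the three cultures, with the vehicle vesicles lying closer to the isotype control.

Since you aren't permeabilizing, it is natural to ask whether the antibodies can reach the histones. To erase the difference, nearly all the extra histone would have to be sealed behind intact membrane. That is unlikely for apoptotic vesicles. Chromatin moves into blebs during apoptosis and becomes exposed at their surface, and by 16 hours many of the shed vesicles are also leaky. Some internal histone may go unstained, but access should be at least as good in the apoptotic group as in the vehicle group, so the direction of the comparison holds.

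Stain the fresh vesicles as planned, keep the cytometer settings fixed, and compare background-subtracted fluorescence across the cultures. Report the increase as accessible acetylated histone per vesicle, whose ratio need not exactly match that of total content.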